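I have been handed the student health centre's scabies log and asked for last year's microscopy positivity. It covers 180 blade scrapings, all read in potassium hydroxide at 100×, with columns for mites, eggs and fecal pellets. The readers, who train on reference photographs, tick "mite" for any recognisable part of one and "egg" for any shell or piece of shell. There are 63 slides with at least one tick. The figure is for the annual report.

My first concern with a three-column log is what became of anything that was not whole. Blades leave severed legs and bits of body, and larvae leave split shells behind. Where readers tick only for intact specimens, slides bearing just those remains can be entered as negative, and the total comes out too low.

That is not how these readers work. A lone leg earns a tick under mites, and half a shell earns one under eggs. Such slides are therefore already among the 63, and I have no reason to request rereading or to qualify the total for uncounted fragments.

I will do the ordinary calculation, counting each slide once however many ticks it has. That gives 63/180, or 35%.

My sentence for the report will be: "Microscopy showed evidence of scabies in 63 of 180 scrapings (35%)." I will put the scoring rule underneath so that next year's figure is comparable. The usual reminder also belongs there, that a negative scraping cannot rule out scabies because the blade may have missed the affected spot.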